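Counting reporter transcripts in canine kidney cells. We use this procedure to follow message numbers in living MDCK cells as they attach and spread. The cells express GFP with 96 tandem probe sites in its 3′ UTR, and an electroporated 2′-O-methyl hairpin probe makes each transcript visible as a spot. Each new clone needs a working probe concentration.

1. Titrate 0.05-5 µM and score the fraction of single-molecule FISH spots detected at 5 hours. Detection plateaus, often by 0.4-0.8 µM.
2. Compare mRNA and protein with probe-free electroporated cells at 24 hours and your readout time. Doses from about 1.6 µM can raise both, which FISH agreement cannot reveal because both methods count the extra transcripts.
3. Adopt the lowest plateau dose that leaves expression unchanged, since more adds only risk.
4. Repeat for every line, because susceptibility varies and these thresholds rest on limited evidence.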